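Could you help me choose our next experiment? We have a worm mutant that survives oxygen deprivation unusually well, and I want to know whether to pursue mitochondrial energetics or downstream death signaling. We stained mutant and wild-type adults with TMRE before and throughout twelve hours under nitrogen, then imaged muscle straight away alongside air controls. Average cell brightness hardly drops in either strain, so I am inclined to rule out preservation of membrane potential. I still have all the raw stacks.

Hold that decision until you have separated bright puncta from the rest of the signal. Severe hypoxia creates mitochondrial protein aggregates that take up TMRE, including in wild type. Your wild-type worms could have lost potential while gaining enough stained aggregates to keep their average flat.

1. Subtract unstained-worm background from unsaturated, focused slices, and draw mitochondrial masks that retain faint regions.
2. Tune a detector for compact, locally bright spots against blinded hand markings, then lock it for all four groups.
3. Expand each spot by roughly one resolution width and cut it out. This is the essential correction.
4. Normalize each animal's remaining median to its strain's same-day air controls. Tabulate puncta counts and excluded area separately.
5. Test the retained signal with FCCP and the detector with an aggregate reporter, because polarized fragments can fool it.

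Nobody has measured this bias, so rerun without exclusion and with different detection settings. If wild type consistently loses more of the retained signal than the mutant does, energetics remains worth pursuing.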